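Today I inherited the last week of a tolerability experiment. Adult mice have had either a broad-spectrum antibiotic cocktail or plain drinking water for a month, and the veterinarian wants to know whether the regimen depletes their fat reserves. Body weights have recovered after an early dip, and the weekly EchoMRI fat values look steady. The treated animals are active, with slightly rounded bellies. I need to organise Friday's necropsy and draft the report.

Those bellies make me think of swollen caeca, which are common on antibiotics. In germ-free mice, the scanner can book caecal contents as fat, accounting for anything up to about half the figure. If that happens here, my animals could be losing reserves behind a steady trace. I am extrapolating, as I have no direct evidence for antibiotics.

Could I salvage the scans? Caecum-free body weight would leave the same doubtful grams of fat. Removing the organ and scanning again could spuriously lift the controls. So the report has to rest on tissue that we put on a balance.

On Friday I will record each body weight, take out and weigh the full caecum, and hand the numbered carcass to a blinded colleague. She will weigh the visceral, inguinal and interscapular brown depots, using the same landmarks throughout. For each I will fit depot mass = intercept + treatment effect + slope × (body mass − full caecal mass).

I will also graph scanned fat against total dissected fat. Higher or noisier treated readings at equal depot mass would support my suspicion.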